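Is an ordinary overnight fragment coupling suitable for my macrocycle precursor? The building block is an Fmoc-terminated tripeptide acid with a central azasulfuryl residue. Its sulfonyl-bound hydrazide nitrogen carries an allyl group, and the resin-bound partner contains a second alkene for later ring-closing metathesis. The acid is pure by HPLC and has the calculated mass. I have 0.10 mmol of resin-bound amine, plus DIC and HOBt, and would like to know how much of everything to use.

The allyl group on that hydrazide nitrogen is the deciding detail, and it means you can couple in the normal way.

Trouble with these tripeptides occurs when the same nitrogen holds a hydrogen, as it does in azasulfurylglycine. Activating such an acid can cause it to fall apart, so that the resin picks up the N-terminal residue alone. Chemists prevent this by temporarily putting Fmoc on the nitrogen. Your allyl already occupies the position, so extra protection has nothing to offer. Allyl can be difficult to remove from there, but you want to keep it for metathesis anyway.

For 0.10 mmol of amine, take 0.125 mmol each of your acid, DIC and HOBt. Agitate them with the swollen resin in DMF at room temperature for 18 hours. Wash, cap leftover amines with acetic anhydride, and run LC-MS on a small cleavage, as you would after any valuable fragment. Once you see the expected mass, carry on toward the macrocycle.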